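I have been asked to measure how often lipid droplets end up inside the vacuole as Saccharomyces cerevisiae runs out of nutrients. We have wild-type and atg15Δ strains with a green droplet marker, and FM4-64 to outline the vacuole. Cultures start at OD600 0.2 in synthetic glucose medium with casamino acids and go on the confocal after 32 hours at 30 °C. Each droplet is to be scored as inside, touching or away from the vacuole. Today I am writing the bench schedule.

Every score depends on the red outline really being the vacuole. By 32 hours these cells should be in early stationary phase, when dye travels slowly from the surface through the endosomes. After the usual half-hour chase, I could score a droplet beside an endosome as touching the vacuole. Wild type needs about 3 hours, and atg15Δ often has dye in transit even then, so identical treatment could create a false strain difference.

My schedule therefore needs a pilot.

1. I will check on our growth curves that 32 hours is early stationary phase, and count backwards from that imaging time.
2. I will collect cell-free spent medium from each culture for staining, washing and chasing. This is a precaution, since fresh medium can inhibit internalization of vacuolar membrane proteins.
3. I will give 2 µM FM4-64 for 5 minutes, wash, and return the cells to 30 °C.
4. I will inspect wild type at 3 hours and atg15Δ at 3, 4 and 5 hours, counting cells with clear rims and cells with surface or punctate dye. Each strain gets the shortest chase whose rims reliably agree with transmitted light. This step matters most.
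5. I will offset the pulses so that everything is imaged at hour 32, because the cells keep turning over membrane proteins while I wait. If the mutant needs 5 hours, I stain it at hour 27 and wild type at hour 29. A second wild-type sample stained at hour 27 controls for the longer wait.
6. If the mutant never labels cleanly, I will take the boundary from transmitted light or another marker and record the incompletely labelled fraction. A protein marker needs validating, as many vacuolar membrane proteins move into the lumen at this age.

These delays rest on limited, qualitative evidence. I cannot assume that 5 hours will be enough until I have seen the pilot.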